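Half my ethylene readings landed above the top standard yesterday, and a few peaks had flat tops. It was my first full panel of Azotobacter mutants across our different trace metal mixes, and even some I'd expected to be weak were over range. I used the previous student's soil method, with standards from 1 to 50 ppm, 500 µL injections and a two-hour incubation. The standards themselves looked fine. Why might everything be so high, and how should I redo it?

Most likely your cultures are fine and the soil method is too sensitive for them. Pure Azotobacter cultures can easily produce hundreds to thousands of ppm ethylene in two hours. The flat tops indicate a saturated detector signal, so those readings can't be rescued, and the other over-range values need repeating too.

Before redoing the panel, run a pilot with wild type plus molybdenum and your weakest strain and metal combination:

- Extend the standards to about 2,000 ppm, using only the linear range.
- Inject 100 µL of both samples and standards, reducing detector sensitivity if peaks still clip.
- Start with 1 mL of culture at OD600 0.3 to 0.5 in a roughly 25 mL vial with 10% acetylene, shaking at 30°C.
- Sample at 15, 30 and 60 minutes, then choose a time when accumulation is linear. Molybdenum-free cultures may need the full hour, particularly for ethane.
- Include uninoculated medium with acetylene, which often contains ethylene and could explain your high weak mutants.

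Run that blank first, and change your acetylene source if it rivals your weakest samples. If it is low and supposedly weak cultures still match wild type with molybdenum, check for molybdenum contamination or carryover, then confirm strain identity.

If your panel includes A. vinelandii lacking vnfDGK and anfDGK, allow for it matching Mo-starved wild type in Mo-depleted medium with vanadate, possibly because its NifDK accepts the vanadium cofactor.

If anything goes over range next time, immediately dilute some headspace tenfold in a sealed vial and reinject.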